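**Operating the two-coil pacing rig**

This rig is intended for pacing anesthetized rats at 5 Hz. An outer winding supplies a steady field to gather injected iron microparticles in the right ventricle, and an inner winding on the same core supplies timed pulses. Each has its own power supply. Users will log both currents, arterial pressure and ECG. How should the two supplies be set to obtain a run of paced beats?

Beat counts can collapse while enough particles remain to pace. With a single coil in rats at this rate, a steady current one-quarter of the pulse size almost eliminates capture, as do 40 ms pauses. Leaving our outer winding on would likewise maintain a pull between pulses.

1. Gather for 30–60 seconds, then turn the outer winding off, so that the pauses are free of field.
2. Give square pulses, 40 ms on and 160 ms off. These work, although capture usually lasts just 4–20 seconds.
3. Confirm that both currents read zero between pulses and that the core has low coercivity, since a magnetized core keeps pulling.
4. Count synchronized pressure beats, because pulsing corrupts the ECG.
5. Test any weak gathering field you hope to keep, since its effect is unknown. Run it first, then use step 2 alone on the same injection. Abandon it if capture improves. If nothing paces, check loading, alignment and field.
6. Resolve other outcomes in separate, freshly loaded rats, because fading penalizes the later run.

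Without support from that comparison, leave the outer winding off during pacing and accept the washout.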